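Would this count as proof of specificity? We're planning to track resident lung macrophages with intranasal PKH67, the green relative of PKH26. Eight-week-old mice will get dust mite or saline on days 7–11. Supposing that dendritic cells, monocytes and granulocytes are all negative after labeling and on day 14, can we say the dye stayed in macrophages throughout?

"Throughout" covers a stretch you won't have sampled, and turnover can remove the evidence meanwhile. Mouse embryos with enough rat cells to grow rat kidneys die before birth, for instance, so examining newborns falsely suggests that it never happens.

Your endpoint could similarly overstate specificity. PKH26 appears transiently in dendritic cells during mite challenges, sparing monocytes and granulocytes. PKH67 may well follow suit, letting dendritic cells pass as residents.

Test labeled, allergen-exposed mice on day 8 and day 11 or 12, three or four per group, against saline controls. Set thresholds on an exposed, unlabeled mouse, and split dendritic cells from macrophages using CD64 and MerTK. Interstitial macrophages may label too, which simply calls for their own baseline. Claim specificity only if the non-macrophage gates stay near control levels at both harvests.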